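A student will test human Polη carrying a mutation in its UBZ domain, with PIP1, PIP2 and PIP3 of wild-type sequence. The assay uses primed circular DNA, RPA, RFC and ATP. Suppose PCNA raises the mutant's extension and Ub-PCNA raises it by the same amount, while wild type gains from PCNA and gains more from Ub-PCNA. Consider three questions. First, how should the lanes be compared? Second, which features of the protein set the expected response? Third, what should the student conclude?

1. Compare each clamp lane with the same protein's no-clamp lane. The mutant gains from PCNA but gets nothing extra from ubiquitin, whereas wild type shows that the extra gain is detectable.

2. The remaining PIP boxes set the direction. Both clamps depress extension when all three boxes are mutated, even with an intact UBZ. This protein retains all three, so ordinary stimulation is expected.

3. The straightforward reading is correct. The student should report that, in this assay, the mutant has lost only its additional response to ubiquitin.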